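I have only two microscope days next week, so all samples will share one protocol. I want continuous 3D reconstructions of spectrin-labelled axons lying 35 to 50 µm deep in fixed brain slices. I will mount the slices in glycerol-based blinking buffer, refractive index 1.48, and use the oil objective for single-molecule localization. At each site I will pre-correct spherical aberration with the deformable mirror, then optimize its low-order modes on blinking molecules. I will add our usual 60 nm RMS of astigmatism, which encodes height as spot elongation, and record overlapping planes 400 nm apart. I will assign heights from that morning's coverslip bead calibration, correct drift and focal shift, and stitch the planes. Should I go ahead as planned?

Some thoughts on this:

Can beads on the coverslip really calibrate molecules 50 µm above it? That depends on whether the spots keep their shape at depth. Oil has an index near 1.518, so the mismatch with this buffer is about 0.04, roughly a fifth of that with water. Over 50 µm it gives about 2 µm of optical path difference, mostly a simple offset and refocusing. The rest is spherical aberration, but does the mirror take out all of it? Only low-order modes are optimized, whereas steep rays through an oil objective generate higher orders too, growing with depth. These spread the focus axially and could make elongation change less with height. Height error is the uncertainty in elongation divided by that slope, so a new calibration would fix the scale while leaving the precision poor.

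So far this is only a suspicion, since a small residue might be harmless. It took experiments in deep tissue to find that the effect matters even at index 1.48, and the evidence is still limited. Corrected spots tend to become too round, and neighbouring planes reconstruct as flattened slabs that fail to join.

Change the protocol so that astigmatism increases with depth, using amplitudes simulated beforehand to match the bead curve with your mirror's residual aberration included. Before the first long acquisition, confirm that spots in tissue stretch in perpendicular directions above and below focus. I expect this to give continuous axons, though the amplitudes will depend on your optics.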